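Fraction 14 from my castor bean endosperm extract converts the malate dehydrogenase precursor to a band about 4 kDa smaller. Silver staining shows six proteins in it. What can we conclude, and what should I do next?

Fraction 14 contains a proteolytic activity that gives about the shift expected for removal of the malate dehydrogenase presequence. You can't yet say that it cuts at the authentic site, or that any of the six bands is responsible, since an active protease can be too scarce to stain. If your substrate is the glyoxysomal isoform, DEG15 is a candidate, but that junction is unusually easy to cut in vitro. Castor endosperm also contains an unrelated cysteine endopeptidase, from ricinosomes, that cuts it correctly.

First, assay fractions 11 to 17 under conditions giving partial conversion, and silver stain them side by side to see which band rises and falls with activity. Include thiolase and glyoxysomal citrate synthase precursors, which the true processing enzyme should also convert, and try 10 µM E-64, which blocks the cysteine enzyme. Send fraction 14 and an inactive neighbour for LC-MS/MS against the Ricinus proteome. The mixture is simple enough to digest in solution, but freeze some aliquots in 10% glycerol first. If no candidate stands out, add a different separation, such as gel filtration, and follow the activity again.

Meanwhile, run the product beside mature enzyme from endosperm, with buffer and boiled fraction controls. Confirm the junction by Edman sequencing if you can make enough, and test whether mutating the conserved cysteine near the glyoxysomal cleavage site impairs processing.

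To settle the identity, show that the recombinant candidate makes the same cut while its catalytic mutant doesn't. If it won't express in active form, try immunodepleting it from the fraction.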